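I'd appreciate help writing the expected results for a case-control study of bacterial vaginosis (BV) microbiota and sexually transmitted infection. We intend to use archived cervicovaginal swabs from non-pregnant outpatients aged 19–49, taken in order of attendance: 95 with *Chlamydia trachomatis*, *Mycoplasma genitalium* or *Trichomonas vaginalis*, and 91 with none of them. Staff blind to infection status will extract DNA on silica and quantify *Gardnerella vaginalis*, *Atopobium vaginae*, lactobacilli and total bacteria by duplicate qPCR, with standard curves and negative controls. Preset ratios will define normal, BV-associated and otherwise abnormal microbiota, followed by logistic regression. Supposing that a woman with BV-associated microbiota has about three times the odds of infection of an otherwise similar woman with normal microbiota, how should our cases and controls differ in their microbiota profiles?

Your groups are not age-matched, and chlamydia and *M. genitalium* are commoner in younger women, so the cases will probably be younger. To distort the comparison much, however, age must also be strongly related to microbiota, and among women aged 19–49 its relationship with BV is modest. As a rough illustration, if being young tripled the odds of infection, and 60% of women with BV were young against 50% of those with normal microbiota, the odds ratio would be inflated by only about 10%. That would neither create nor erase a threefold association, and age can enter your regression as an ordinary covariate.

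You should therefore expect BV-associated microbiota to be clearly commoner in cases, and normal microbiota commoner in controls. The ratio of BV-associated to normal profiles should be about three times as high among cases. The percentages depend on your baseline: if controls were 25% BV-associated, 65% normal and 10% otherwise abnormal, cases would be roughly 48% BV-associated and 42% normal, assuming the third category stayed at 10%. Your supposition makes no prediction for that category.

By qPCR, cases should more often have high *G. vaginalis* and *A. vaginae* loads and a reduced lactobacillus share of total bacteria, with substantial overlap between groups. The regression should give an odds ratio near 3, with a 95% confidence interval of roughly 1.6 to 5.7 at your sample size and those frequencies.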